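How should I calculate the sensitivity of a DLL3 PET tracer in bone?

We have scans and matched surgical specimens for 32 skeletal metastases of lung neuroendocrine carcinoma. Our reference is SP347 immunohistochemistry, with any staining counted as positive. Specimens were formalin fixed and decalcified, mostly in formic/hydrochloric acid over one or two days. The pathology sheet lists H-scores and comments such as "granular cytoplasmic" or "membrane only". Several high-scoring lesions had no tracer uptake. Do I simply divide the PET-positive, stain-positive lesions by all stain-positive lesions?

The formula is right, but your denominator may contain lesions without DLL3. Prolonged formic/hydrochloric acid treatment can give negative cells membranous SP347 staining as well as weaken real staining. A tracer that correctly ignores such lesions would be charged with misses.

1. Retrieve the decalcifier composition and exposure time for every specimen.

2. With PET results hidden, record cytoplasmic and membranous staining separately. Real expression is typically granular and cytoplasmic, sometimes with membrane staining alongside.

3. Classify membranous-only staining after prolonged strong acid as "indeterminate, possible decalcification artefact", whatever its extent or the lesion's uptake. This matters most. Remove these lesions from the positive reference set, and do not move them to the negative set, because acid may have erased true signal.

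4. Resolve them using fresh sections of undecalcified or validated, gently decalcified tumour, ideally from the imaged lesion. Restaining the same block cannot undo the damage, and routinely processed controls cannot detect it.

5. Validate each process using replicate negative, low-expressing and higher-expressing material at your actual exposure times. Compare it with matched material given only 24 hours in neutral buffered formalin. The negative control is what exposes false staining.

6. Have two readers calculate H-score = 1 × percent weak + 2 × percent moderate + 3 × percent strong cells, giving 0–300. Check localisation too, since the score ignores it. Accept a process only if negatives stay negative, low expressers remain detectable, the pattern is preserved and shifts are comparable to replicate and reader variation.

7. Divide PET-positive lesions within the revised positive set by that set's total. Report unresolved lesions and their uptake separately, noting that acid may have hidden weak expressers.

The evidence is thin and comes from cell lines with this one antibody. It supplies no tissue false-positive rate or correction factor, and it does not cover short exposures or EDTA.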